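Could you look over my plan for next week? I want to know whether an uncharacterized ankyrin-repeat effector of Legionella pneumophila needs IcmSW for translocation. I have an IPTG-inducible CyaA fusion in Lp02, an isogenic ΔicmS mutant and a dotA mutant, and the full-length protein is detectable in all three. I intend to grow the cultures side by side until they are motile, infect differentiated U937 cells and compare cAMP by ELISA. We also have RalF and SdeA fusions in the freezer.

Change the harvest to late exponential phase. As ΔicmS cells enter stationary phase, the ClpAP protease degrades DotL, the coupling protein of Dot/Icm. Export then falls even for effectors that have no need of IcmSW, so yours could look dependent when it is not. Growing the strains side by side does not help, because only the mutant loses DotL. You can harvest earlier because the apparatus already works during exponential growth and IPTG supplies the fusion.

1. Sample wild type and ΔicmS hourly from early exponential into stationary phase. Record density on your own spectrophotometer, immunoblot equal cell amounts for DotL, and note when the mutant's band starts to fade.
2. For the assay, add IPTG in early exponential phase, at a concentration that gives comparable, detectable fusion levels. Induce for about 2.5 hours, which is a practical duration and not a proven optimum.
3. Collect all strains in late exponential phase, while density is rising and the mutant still has as much DotL as wild type. Do not wait for motility. If induction would run past this point, begin it sooner.
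4. Wash the bacteria, spin equal numbers onto the U937 cells, and measure cAMP after one hour. Treat your RalF and SdeA fusions identically in both strains.
5. For each fusion, calculate relative export as (ΔicmS cAMP − dotA cAMP) / (wild-type cAMP − dotA cAMP).

Read the controls first. RalF is adaptor-independent and should be near one, while SdeA should be far lower. If both behave, a low value for your effector supports dependence. If RalF drops despite equal expression, suspect DotL loss and harvest earlier. You can confirm that explanation by overproducing DotL, which should relieve the indirect defect.

Keep using motile cultures for your ordinary infections, since this schedule is meant for inducible reporters in adaptor mutants.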